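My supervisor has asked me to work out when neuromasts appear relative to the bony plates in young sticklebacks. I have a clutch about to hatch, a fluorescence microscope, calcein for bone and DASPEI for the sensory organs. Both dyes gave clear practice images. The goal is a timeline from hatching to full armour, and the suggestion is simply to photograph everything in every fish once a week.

I first need to decide which measurements can bear repeating. Calcein can, weekly for about two months. DASPEI is reported to stain neuromasts inconsistently after repeated use, which would depress my later counts and postpone apparent arrivals. Since each plate's first neuromast normally drops out of sight anyway, I might never recognise a failure.

So I need two cohorts. A small one, housed individually, will supply plate histories from weekly 10-minute baths in 0.2% calcein. The larger one will supply a few new fish each week. Those get calcein and, one or two days afterwards, their only DASPEI bath, at 0.025% for 15 minutes. Once photographed, they leave the experiment.

I will note plate presence and neuromast position in each segment, then line the fish up by plate count, because size at plate onset varies. That yields an inferred sequence without showing cause.

Nobody has quantified the restaining problem, and other labs' findings vary. Before attempting individual neuromast histories, I would compare restained fish with stage-matched, newly stained siblings over my entire schedule.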